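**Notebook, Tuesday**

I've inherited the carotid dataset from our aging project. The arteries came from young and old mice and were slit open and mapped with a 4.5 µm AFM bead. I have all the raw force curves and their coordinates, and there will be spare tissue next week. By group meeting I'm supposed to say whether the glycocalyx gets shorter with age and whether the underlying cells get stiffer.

I should label every site as covered or bare before comparing ages. A bare cell that stiffens with depth still yields a brush fit, with a bogus short length and a high modulus. If old arteries simply have more bare area, pooled medians could hand me both expected answers falsely.

I'll keep curves without a modulus plateau, fit Hertz moduli near contact and near peak force, and get provisional brush length L and density N throughout. Then I'll fit a two-component Gaussian mixture to log L and log deep modulus, taking the best of many random starts.

The long, soft cluster counts as covered and supplies L, N and the deep modulus. The other supplies just its shallow modulus. Per mouse, I need covered fraction, log-averaged covered length, log-averaged moduli by class, and covered fraction times mean covered NL.

These labels have little validation and no staining behind them. I'll look for contiguous patches and covered shallow moduli around 0.1–0.5 kPa, then see whether partial hyaluronidase digestion of the spare tissue moves curves into the bare cluster without shifting the centers much.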